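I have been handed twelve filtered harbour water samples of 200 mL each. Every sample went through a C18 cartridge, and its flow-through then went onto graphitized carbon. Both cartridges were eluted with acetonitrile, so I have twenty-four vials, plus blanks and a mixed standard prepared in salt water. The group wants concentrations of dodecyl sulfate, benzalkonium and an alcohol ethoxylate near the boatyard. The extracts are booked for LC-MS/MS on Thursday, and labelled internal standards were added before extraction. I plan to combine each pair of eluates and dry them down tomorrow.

Is there anything to lose by combining them? There would be if I were measuring colour. C18 mainly collects anionics and nonionics, while carbon mainly collects cationics and nonionics. Mixing the two lets anionics hide cationics from their dye and lets cationics exaggerate the cobalt thiocyanate reading for nonionics. For those assays, I would measure each extract alone and add the amounts afterwards.

These samples are going to the mass spectrometer, though. Each compound will be identified by retention time and mass transition, and no dye has to bind to anything. The reason for keeping two vials does not apply, so my plan stands.

I will combine each pair, dry it under nitrogen and redissolve it in a measured volume of injection solvent. The blanks and mixed standard get the same treatment. I will quantify from the ratio of analyte to internal standard, allowing for the original 200 mL. Ion suppression and extraction recovery need their routine checks, as in any LC-MS/MS run. That leaves twelve sample extracts for Thursday.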